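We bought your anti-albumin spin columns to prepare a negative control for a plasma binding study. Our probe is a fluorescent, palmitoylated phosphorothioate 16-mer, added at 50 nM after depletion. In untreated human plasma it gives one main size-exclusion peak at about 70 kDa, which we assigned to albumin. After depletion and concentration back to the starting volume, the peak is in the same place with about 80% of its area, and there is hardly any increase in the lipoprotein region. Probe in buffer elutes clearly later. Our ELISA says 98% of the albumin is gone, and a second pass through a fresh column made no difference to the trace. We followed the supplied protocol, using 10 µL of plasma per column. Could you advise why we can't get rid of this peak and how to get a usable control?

The peak probably includes other proteins of albumin's size, which size exclusion cannot distinguish. The phosphorothioate backbone binds proteins itself, so removing albumin need not free the probe or move it onto lipoproteins. Histidine-rich glycoprotein (HRG) is a plausible but unconfirmed candidate.

Residual albumin can also contribute. Plasma contains about 600 µM, so 98% depletion leaves roughly 12 µM, a 240-fold excess over probe. Carriers compete roughly by concentration divided by Kd, though, so 1 µM HRG with a low-nanomolar Kd could outcompete that albumin. The unchanged second pass favours another carrier, but it may have removed albumin less efficiently, so measure albumin in that sample too.

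The quickest test is to run 50 nM probe with purified human albumin at the concentrations measured after one and two passes. Much smaller peaks point to another carrier, while matching peaks show only that albumin could account for them. Alongside this, run depleted plasma without probe, since albumin-bound bilirubin and other plasma components can fluoresce. To check the assignment directly, add anti-albumin antibody in excess over the residual albumin, with nonspecific IgG as a control. An albumin complex should move earlier or disappear. Try this in untreated plasma too, where albumin may still be the main carrier. If the peak stays put, deplete HRG and add it back, or use mass spectrometry of that fraction to find candidates.

Further passes are unlikely to give a clean control. For one showing no protein binding, use plasma ultrafiltrate from a 10 kDa filter, adding the probe after filtration. Adding purified albumin back, from about 0.1 to 600 µM, then demonstrates albumin binding without competitors. Use low-bind tubes and check total recovery, because the probe sticks more without protein.

To test whether binding depends on the lipid, run the same labelled oligo without palmitate in untreated and depleted plasma. A similar peak after depletion would implicate backbone binding. If you specifically need plasma lacking albumin, albumin-knockout mouse plasma with a wild-type comparator is the fallback, but it is not a nonbinding control. Its lipoproteins are altered and other proteins rise in compensation, so your peak may well persist.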